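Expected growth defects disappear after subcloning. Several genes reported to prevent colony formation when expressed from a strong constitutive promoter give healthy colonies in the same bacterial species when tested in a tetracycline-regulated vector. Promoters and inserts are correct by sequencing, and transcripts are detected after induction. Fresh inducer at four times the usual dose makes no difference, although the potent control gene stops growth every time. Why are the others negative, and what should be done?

The likeliest explanation is that the Tet vector makes too little protein. Even excess inducer may not fully lift TetR repression, and the promoter itself may be weaker. The potent control may need very little protein, while detectable transcript shows only that some transcription occurs.

Next, consider whether subcloning lowered copy number, changed the ribosome binding site or its spacing, or added an interfering tag. Compare the maps and restore the original features. It's also possible that the reported effect reflects failure to establish transformants, or depends on the strain or medium.

To test for residual repression, transform equal amounts of each Tet construct and empty vector into cells lacking TetR. If the vector carries tetR, delete it first (this won't work for activator-dependent promoters). Look for a reproducible drop in colonies of roughly a hundredfold or more, as tenfold alone is unconvincing. In parallel, transform with TetR present and plate with and without inducer. Normal uninduced yields rule out poor DNA, while the induced plates test for an effect during establishment.

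If only removing TetR prevents colonies, the gene is inhibitory and induction was insufficient. For remaining negatives, test the original constitutive constructs alongside empty vector and versions with an early stop codon, under the published conditions. If only the intact constructs prevent colonies, dose is again likely. Move to a stronger ribosome binding site, higher-copy backbone or stronger inducible promoter, checking protein by western blot where possible. If the stop versions also fail, suspect the DNA preparation or a DNA or RNA effect. If everything grows, sequence the recovered plasmids for inactivating mutations before questioning the report.

Meanwhile, score tenfold spot dilutions for smaller colonies, and record these genes as showing no inhibition at this expression level.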